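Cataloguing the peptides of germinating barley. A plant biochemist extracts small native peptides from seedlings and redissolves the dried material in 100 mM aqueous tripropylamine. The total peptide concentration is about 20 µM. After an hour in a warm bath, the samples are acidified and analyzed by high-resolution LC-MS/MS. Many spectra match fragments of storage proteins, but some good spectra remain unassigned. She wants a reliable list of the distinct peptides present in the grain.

Some species in such a catalogue may be made in the tube. A tertiary amine cannot itself form a Schiff base with a peptide, but it can bring along an aldehyde that does. New bottles, distillation and dry solvent offer no assurance against this. The additions are 12.000 Da for trimethylamine, 26.016 Da for triethylamine and 40.031 Da for tripropylamine. A standard search may miss or misassign these products.

1. Estimate exposure as the amine concentration multiplied by its aldehyde fraction. A rough, indirect figure for tripropylamine is 0.05–0.07%, giving 50–70 µM propionaldehyde here. That exceeds the peptide concentration, which signals risk but does not predict yield.
2. Search again with +40.031 Da as a variable N-terminal modification. Look for parent and adduct pairs separated in m/z by 40.031 divided by the charge.
3. Verify candidates by accurate mass and fragmentation. The b ions should shift while the y ions stay put. Lysine might also react, although the N-terminus is the expected site.
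4. Prepare further samples with pretreated base, which is the step that matters most. Add 7–9 mM n-propylamine to the 100 mM tripropylamine and wait 20 minutes at room temperature before dissolving the extract. The primary amine captures the aldehyde. It also competes for amine-reactive tags, so use another base if labeling is planned.
5. Compare portions of one extract given no tripropylamine, untreated reagent and pretreated reagent. Add propionaldehyde to a fourth as a positive control. Of the first three, only the untreated reagent should give adducts. List each confirmed adduct under its parent peptide.
6. If the stock needs checking, use headspace GC-MS. Proton NMR can miss these traces, and Schiff's color test is pH-sensitive and only qualitative. Aqueous stocks may worsen on standing.

Direct evidence is limited to a few peptides in molar amine, so adducts at 100 mM may be minor. They are reversible, yet can survive acidic LC-MS. The comparison in step 5 shows how much they matter in a given extract.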